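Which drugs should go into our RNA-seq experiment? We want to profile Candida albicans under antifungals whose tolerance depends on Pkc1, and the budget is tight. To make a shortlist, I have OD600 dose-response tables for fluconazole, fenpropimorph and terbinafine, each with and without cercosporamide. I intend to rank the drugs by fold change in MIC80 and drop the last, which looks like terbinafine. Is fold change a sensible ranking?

Don't cut terbinafine until you have remeasured it with staurosporine. Its rank probably reflects cercosporamide, which works with your other two drugs but can fail with this one, reportedly even protecting hypersensitive mutants. Genetics does link Pkc1 to terbinafine tolerance. Use the highest staurosporine dose sparing about 90% of growth, normalize each series to its own antifungal-free well, and recalculate the shift. Direct comparisons are scarce, so examine every pairing for improved growth at inhibitory drug levels, even though all three target ergosterol synthesis. Staurosporine is unselective, so confirm your shortlist genetically.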